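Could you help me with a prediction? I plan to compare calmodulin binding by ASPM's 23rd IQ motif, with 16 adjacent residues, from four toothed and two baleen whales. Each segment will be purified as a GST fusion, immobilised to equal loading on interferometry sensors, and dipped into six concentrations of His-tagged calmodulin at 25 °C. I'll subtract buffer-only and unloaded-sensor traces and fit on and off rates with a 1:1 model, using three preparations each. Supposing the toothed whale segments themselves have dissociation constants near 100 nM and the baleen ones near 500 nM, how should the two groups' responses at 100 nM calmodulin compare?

Let's follow one IQ segment through the run. It is tethered through GST, waits in buffer, and then enters a well where calmodulin is in large excess. GST dimerises, but each calmodulin should engage one segment, so we expect little avidity. At equilibrium, the fraction occupied is the calmodulin concentration divided by the sum of that concentration and the dissociation constant.

Could calmodulin land on the GST instead? Our unloaded sensor wouldn't subtract that signal. However, to occupy even a tenth of the tags at 100 nM, it would need a dissociation constant of about 1 µM. GST is a routine negative control in calmodulin binding assays, and being larger than the peptide doesn't give it a binding site. A GST-only sensor would confirm this cheaply, but we shouldn't expect much signal.

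Next, does our segment stay in the well long enough? With a rough on rate of 100,000 per molar per second, the toothed whale segment reaches 95% of its plateau in about 150 seconds, and the baleen one in about 50. A very short dip could hide the difference, but five minutes should be ample. Meanwhile, calmodulin responds to calcium almost immediately, and its grip on an IQ motif can change with it. If we keep the same defined calcium or EGTA buffer in every well, it stays in the state to which our constants apply.

So we get 100/(100 + 100), or 50% occupancy, for the toothed whales, and 100/(100 + 500), or about 17%, for the baleen whales. The fusions have nearly identical masses, so equal loading should give similar maximum responses. We should see a toothed whale plateau about three times the baleen one. That falls short of the fivefold affinity difference because the tighter segments are already half saturated.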